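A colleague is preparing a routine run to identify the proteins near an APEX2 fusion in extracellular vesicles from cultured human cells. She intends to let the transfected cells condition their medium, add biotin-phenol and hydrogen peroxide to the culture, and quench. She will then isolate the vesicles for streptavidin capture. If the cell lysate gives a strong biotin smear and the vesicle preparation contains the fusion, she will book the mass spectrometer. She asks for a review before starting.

Both of her checks can pass with unlabelled vesicles. In HEK293 cultures overexpressing APEX2-GABARAP, reagents added to the dish label the cells, while the precipitated vesicles contain the fusion but show no detectable biotinylation. Labelling them after pelleting gives a visible signal. For another fusion or line, she should regard on-dish vesicle labelling as unverified and still pellet first.

The vesicles may be too dilute on the dish, or the serum, medium or cells may use up the reagents or quench the radicals. Pelleting helps in either case, so I recommend this order.

1. Keep the transfected cells for 48 h in medium with exosome-depleted serum, and remove that medium before any labelling reagent touches it.
2. Remove cells and debris at 300 × g for 10 min, followed by 2,000 × g for 20 min.
3. Concentrate tenfold by centrifugal filtration at 2,500 × g and 12 °C. Pellet with a polymer precipitant as its manufacturer directs.
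4. Treat the undisturbed pellet with biotin-phenol and H2O2, beginning with standard live-cell conditions, and quench. Prepare a matching pellet without peroxide, and label the cells separately.
5. Lyse in RIPA and blot equal loads with streptavidin-HRP. Probe also for the fusion, for Alix and CD81 as vesicle markers, and for calnexin as a sign of cellular contamination.
6. Capture on streptavidin beads and compare eluate with flow-through. Take an unlabelled pellet through the same pulldown, since the beads also bind naturally biotinylated proteins.

The polymer brings down non-vesicular material too, so capture alone will not place a protein inside a vesicle.

She should expect more signal from the fully treated pellet than from its no-peroxide partner. If they match, she should check that the pellet contains the fusion and that the same reagents label cells. She should book the instrument once the pellet itself shows that extra signal.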